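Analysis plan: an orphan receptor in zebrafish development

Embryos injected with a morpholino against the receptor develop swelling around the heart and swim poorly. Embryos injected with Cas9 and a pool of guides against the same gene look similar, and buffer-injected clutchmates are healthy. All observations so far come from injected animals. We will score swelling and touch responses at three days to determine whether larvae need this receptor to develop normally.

A quick reading would declare the receptor essential, although two reagents can sicken embryos in unrelated ways. We will first raise two independent, sequenced germline nulls and score trans-heterozygotes under identical conditions, excluding maternal supply. A shared defect will support a requirement. If nulls are normal, we will inject each reagent into nulls and wild types and compare the odds of swelling, with a confidence interval. Protection of nulls fits genetic compensation, whereas persistent swelling indicates an artifact of that reagent. Until then, we will report the requirement as unconfirmed.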